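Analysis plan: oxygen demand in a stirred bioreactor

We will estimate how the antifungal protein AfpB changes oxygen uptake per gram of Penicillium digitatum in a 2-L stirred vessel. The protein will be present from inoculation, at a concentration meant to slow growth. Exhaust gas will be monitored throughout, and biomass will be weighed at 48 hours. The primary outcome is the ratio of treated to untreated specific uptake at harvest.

This ratio requires measurable treated biomass. In shaken flasks, AfpB prevents measurable 48-hour growth of one P. digitatum strain at MIC/16, and MIC/130 removes about 95%. Whether reactors show a comparable gap from the plate MIC is unknown.

We will therefore run a plate MIC alongside reactor pilots (untreated, MIC/4, MIC/32 and MIC/256), sharing one protein batch and spore suspension. Usable growth at MIC/4 will keep us near that dose. Otherwise, given normal control growth, we will try replicated halvings from the lowest inadequate dose. Reactor harvest weight will decide the final concentration.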